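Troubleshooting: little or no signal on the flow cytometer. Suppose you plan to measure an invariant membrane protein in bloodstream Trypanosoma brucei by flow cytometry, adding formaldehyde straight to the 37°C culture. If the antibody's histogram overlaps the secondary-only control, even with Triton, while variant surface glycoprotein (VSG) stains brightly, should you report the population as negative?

Check the fixation first. In immunofluorescence of these cells, direct 37°C fixation leaves some proteins beneath the VSG coat undetectable, even with Triton, although VSG and tubulin still stain. Your cytometry could suffer the same loss.

Split one suspension and fix half as planned. Dilute the rest with five volumes of ice-cold buffer, pellet at 4°C, resuspend cold and fix in 3% paraformaldehyde at 0°C for 10 minutes. Stain each with and without Triton, and acquire at identical settings. Use the cold preparation unless warm fixation preserves the signal.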